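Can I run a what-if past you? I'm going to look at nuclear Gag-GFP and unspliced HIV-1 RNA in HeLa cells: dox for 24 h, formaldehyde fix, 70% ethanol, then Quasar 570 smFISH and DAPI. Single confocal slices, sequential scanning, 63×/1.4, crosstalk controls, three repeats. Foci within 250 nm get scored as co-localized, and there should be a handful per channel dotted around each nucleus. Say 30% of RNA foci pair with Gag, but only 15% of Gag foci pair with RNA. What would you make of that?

Let's start with the denominators. If pairing is mostly one-to-one, the same pairs make up 30% of RNA foci and 15% of Gag foci, so we have about twice as many Gag foci. For example, 100 RNA foci and 200 Gag foci would share 30 pairs.

Distance-based scoring was built for sparse, compact spots, and it relies on chance neighbours being rare. Do our nuclei qualify? A 250 nm radius covers about 0.2 μm². With roughly six Gag foci in a 150 μm² section, we expect about 1% of RNA foci to pair by accident. Excluding nucleoli might raise that to 2%. We would need the foci confined to a few percent of the nucleus to reach 30%, which doesn't fit spots dotted throughout it.

The method also treats a slice as a plane, whereas ours is roughly 0.7 μm thick. We will accept some pairs separated in depth and miss some partners just outside the slice. That makes the percentages approximate, but at this density it cannot manufacture such a large excess over chance.

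So we can read this as real, partial spatial association, roughly fifteen to thirty times the random expectation. About a third of detected unspliced RNA foci have Gag nearby, while most Gag foci have no detectable RNA partner. The asymmetry simply reflects the greater number of Gag foci. We should report both percentages with the counts and a within-nucleus randomized baseline, remembering that proximity within 250 nm does not establish direct binding.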